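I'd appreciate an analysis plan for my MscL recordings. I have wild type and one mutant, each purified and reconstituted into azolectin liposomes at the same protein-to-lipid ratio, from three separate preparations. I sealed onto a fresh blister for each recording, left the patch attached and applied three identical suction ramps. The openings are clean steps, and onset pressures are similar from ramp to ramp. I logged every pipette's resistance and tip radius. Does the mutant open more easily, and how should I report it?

A hasty comparison could mistake a difference in pipettes for a difference in channels, because a wider patch reaches the same tension at lower suction. Check that first. Otherwise, an ordinary threshold analysis of your three ramps is appropriate.

Attached patches on mammalian cells can need longer treatment. Their early responses are often partial bursts that make variants look alike, probably because the cytoskeleton resists stretching, and one must repeat suction to obtain full responses. Your channels are in liposomes, which have no cytoskeleton. With clean openings and steady thresholds as well, you have no reason to add conditioning cycles or set the first sweep aside.

1. Compare the resistances and tip radii between groups. If they differ systematically, compare within the overlapping range or collect more recordings with matched tips.
2. Conceal the variant labels, and exclude sweeps with an unstable seal or a current that fails to return to baseline.
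3. In each remaining sweep, note the measured pressure at the first channel opening, applying the same criterion throughout.
4. Average the ramps to get one threshold per patch. Three ramps on one blister are repeated readings of a single sample.
5. Plot those values by variant and preparation. Estimate the difference with a confidence interval, accounting for patches that share a preparation.
6. Confirm that protein-free liposomes give no similar steps over your pressure range.
7. For a rough comparison with published tensions, calculate τ = γ + rP/2. Use 1.6–3.7 mN/m for membrane–glass adhesion γ, the tip radius for r, and suction P converted at 133 Pa per mmHg. Label the result as an estimate, since the patch's true curvature may differ from the tip radius.

If the mutant consistently opens at lower suction across preparations with comparable pipettes, you can report that it is more sensitive in this lipid mixture.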